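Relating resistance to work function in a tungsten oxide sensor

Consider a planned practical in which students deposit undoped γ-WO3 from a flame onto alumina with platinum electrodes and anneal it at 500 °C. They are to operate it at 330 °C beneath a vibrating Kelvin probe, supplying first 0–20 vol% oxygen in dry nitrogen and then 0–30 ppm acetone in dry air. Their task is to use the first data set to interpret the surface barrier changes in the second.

A reference series must be tested before it is used. For this oxide, varying dry oxygen yields a non-monotonic dependence between resistance R and work function φ. Students fitting different portions would obtain different slopes, and hence different barrier changes from identical acetone data. The acetone series itself is log-linear.

The test consists of reducing oxygen in stages from 20% to zero and restoring it, recording only steady values. A valid reference requires ln R to be linear in φ, with the outward and return paths overlapping. Non-monotonic data are plotted without a line.

The acetone data, collected at constant oxygen, are then treated independently:

ln(R/R_air) = Δφ/(mkT)

Here R_air is the resistance in dry synthetic air, Δφ is the work function change from that same state, and kT is 0.052 eV. A fitted slope s gives m = 1/(skT). Values somewhat above unity are expected and agree with depletion-controlled transduction, although proportional changes in affinity or the bulk Fermi position can be folded into them. Once students have confirmed a straight acetone plot with shifts well beyond the noise, they should hand in its apparent m.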